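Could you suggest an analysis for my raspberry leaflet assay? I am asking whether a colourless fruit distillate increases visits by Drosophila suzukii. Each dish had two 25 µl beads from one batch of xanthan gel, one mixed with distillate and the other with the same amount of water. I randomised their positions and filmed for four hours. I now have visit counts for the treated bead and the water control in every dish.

Go ahead with a paired test of the counts, treating dishes as replicates, and report the treated-to-control ratio with a confidence interval. A water control can set the baseline too low when a bare drop faces a persistent gel, because flies investigate the gel whether or not it contains food. Your water was mixed into the same gel as the distillate, at the same bead volume, so that response is already represented on both sides. You need no additional blank to interpret a difference as the distillate's effect in these dishes.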